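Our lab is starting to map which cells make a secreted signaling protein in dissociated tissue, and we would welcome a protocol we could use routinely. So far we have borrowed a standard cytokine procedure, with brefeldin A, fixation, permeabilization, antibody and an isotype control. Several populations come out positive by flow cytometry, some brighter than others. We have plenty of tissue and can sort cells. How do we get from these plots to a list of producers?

Your plots show which cells carry the protein. To learn which ones make it, you also need a surface measurement and RNA data for every population. An antibody applied to permeabilized cells reaches both sides of the membrane, so cells that collect a secreted factor can appear to manufacture it. Blocking secretion leaves previously bound factor where it is, and an isotype only addresses nonspecific staining. Because populations may collect different amounts, even their ranking can mislead.

Begin by exposing the cells to brefeldin A from the start of digestion, continuing until about four hours have passed.

Next comes the essential change, which is to divide each preparation in two. Label one half for the factor in the cold with membranes intact, and fix and permeabilize it afterward. Label the second half once it has been permeabilized. Hold the antibody, its concentration and the acquisition settings constant, and run separate background controls.

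For every population in every sample, subtract the appropriate background from the median fluorescence. The first half gives surface signal and the second gives total. Total minus surface estimates what is inside, and is the value to compare. Surface divided by total estimates the share outside. Because fixation alters staining, test these estimates by masking the exterior with unlabeled antibody of the identical clone before the internal stain.

Then look for the transcript, using qPCR on sorted cells, single-cell sequencing or in situ hybridization. This guards against mistaking endocytosed protein for new synthesis. Survey the tissue's other compartments before declaring a dominant source.

List a population as a producer when internal protein and RNA support each other. Mainly external protein with little RNA points toward capture, without ruling out modest production or revealing its origin. Label your existing plots as positive staining that could reflect either synthesized or surface-bound protein.

These calculations and the masking check are unvalidated working tools, and the evidence for uneven capture rests on one chemokine in one tumor model. If your surface signals prove negligible, there is little to correct.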